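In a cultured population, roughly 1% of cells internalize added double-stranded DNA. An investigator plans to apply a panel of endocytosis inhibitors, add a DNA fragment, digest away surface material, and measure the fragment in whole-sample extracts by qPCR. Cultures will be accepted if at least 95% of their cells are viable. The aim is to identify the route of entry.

**1. Could a drug that stops all genuine uptake still increase the reading?**

Yes. It has few cells to inhibit and many whose membranes it can injure. DNA entering injured cells can survive surface digestion. The treated-to-control ratio is approximately

R ≈ r + kd/f.

Here r is the proportion of true uptake left, f is the competent fraction, d is the fraction made leaky, and k is the DNA in a leaky cell relative to a competent one. If r = 0, f = 0.01, d = 0.05 and k = 1, then R is 5. A culture meeting the viability criterion could thus show a fivefold increase despite complete inhibition.

**2. How should the experiment be run?**

First measure f with fluorescent DNA after protease stripping, confirming by confocal microscopy that the label is inside. Titrate several drugs per pathway, including nystatin and cytochalasin D. Repeat this for every cell type, because a drug tolerated by one may damage another.

At each dose, count DNA-positive cells and inspect them. More positives, or fluorescence across unrelated channels, point to injury. Include an impermeant dye during DNA exposure to estimate d, and estimate k from probe brightness.

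Above all, choose doses where kd/f is well below the decrease of interest. Detecting a halving here, with k = 1, requires new leakage well under 0.5%. If that is unattainable, sort intact cells or change drugs. Then digest with DNase followed by proteinase K, and quantify the fragment against a genomic reference.

**3. What would justify naming a pathway?**

Independent inhibitors must reproducibly lower internalized DNA. Compare qPCR with cell counts, since binding and entry can diverge. A large increase leaves the pathway untested and cannot establish compensatory endocytosis unless leakage is excluded. The damage explanation rests mainly on limited cytology, and the formula, dye check and sorting are untested, so check whether the extra DNA-positive cells are also dye-positive.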